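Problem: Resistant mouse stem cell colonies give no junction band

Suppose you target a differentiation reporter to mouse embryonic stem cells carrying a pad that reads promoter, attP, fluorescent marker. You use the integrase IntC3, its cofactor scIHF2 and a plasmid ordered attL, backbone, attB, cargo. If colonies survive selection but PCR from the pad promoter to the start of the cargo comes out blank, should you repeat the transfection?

A junction PCR reports only the arrangement that brings its primers close together. Your plasmid has two sites, attL and attB, that the integrase can join to attP, and your primers are designed for attB. In human Expi293F cells with a pad in SH3RF3, IntC3 and scIHF2 give selected, targeted clones that mainly hold an entire 11 kb antibody donor inserted through attL. That preference is not established in mouse cells, but it would leave targeted colonies looking blank. Keep them while you do the following.

1. Draw the plasmid opened at attL, giving promoter, attP, backbone, attB, cargo, attL, marker. Also draw the whole plasmid entering through attB, and a cargo circle entering after loss of the backbone.

2. Extract DNA from the selected pool. Pair the promoter primer with a nearby backbone primer to detect attL entry, and run your original pair separately. Include parental cells as a negative control and an integrant made with an attB-only donor as the attB positive control.

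3. Size and sequence every band. The original pair could amplify across retained backbone, so a product alone does not prove attB entry.

4. If you find only attL junctions, work from the first map, remembering that an inserted backbone-only circle gives the same band. If you find only attB junctions, use the other two maps and test for backbone. If you find both, type each colony both ways. If you find neither, check the primers, integrase activity and random insertion.

5. Isolate plenty of clones. In the Expi293F system, only about a third of resistant colonies with the right fluorescence are targeted.

6. Sequence both junctions and confirm internal order by PCR. Check copy number on a Southern blot with 20 μg of DNA, detecting a fragment that reaches into the genomic flank.

Keep the clones that pass, and transfect again only if neither route supplies a usable one.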